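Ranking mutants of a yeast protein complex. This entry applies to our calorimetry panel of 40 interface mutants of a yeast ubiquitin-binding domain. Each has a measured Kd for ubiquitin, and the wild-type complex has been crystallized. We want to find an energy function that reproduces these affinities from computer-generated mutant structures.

1. Generate about 20 models per variant, including wild type, with both Rosetta and another builder. One builder's errors can make a good function look bad, despite repair and averaging.
2. Match the template and minimization, so that only the builder differs.
3. Score both sets and correlate variant averages with ΔG = RT ln Kd before discarding any function, because each result reflects both programs.
4. Pick the best combination by bootstrapping mutants, then verify it on withheld ones. The supporting evidence is limited and comes from antibodies, so gains here are uncertain.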